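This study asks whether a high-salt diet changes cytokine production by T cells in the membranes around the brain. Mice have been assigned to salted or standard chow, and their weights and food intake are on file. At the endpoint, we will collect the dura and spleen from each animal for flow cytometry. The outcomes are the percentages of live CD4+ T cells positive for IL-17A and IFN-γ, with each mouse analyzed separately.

These percentages come from cells that survive several hours of stimulation while their secretion is blocked. In dura, the customary practice of stimulating a digested suspension is reported to leave substantially fewer survivors, which adds noise and could introduce bias. We will therefore stimulate before we digest.

1. We will remove each dura from the skullcap in ice-cold PBS, keeping it in one piece.
2. The tissue will spend 4 hours at 37°C in 5% CO₂, submerged in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's working concentration.
3. Digestion will follow for 30 minutes at 37°C in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
4. We will vortex, pipette firmly, filter at 70 µm, wash twice in cold PBS and transfer to a V-bottom plate.
5. Viability and surface staining will precede fixation, permeabilization and cytokine staining.

As untested precautions, we will include brefeldin A in the digest, because its block is reversible, and add back cells pelleted from the stimulation medium.

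Each positive fraction p will be reported with its cell count n and counting standard error, √(p(1−p)/n). At 10% positive, this is three percentage points for 100 cells and one for 900. Diets will be compared within each organ, because spleens will be stimulated as suspensions.

Support for this order is limited to an unquantified observation from a single laboratory, and the concentrations are working values. Before the endpoint, we will process a few matched duras each way with identical reagents, comparing viability, absolute live CD4+ T cell numbers and cytokine signal over an intact dura receiving brefeldin A alone.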